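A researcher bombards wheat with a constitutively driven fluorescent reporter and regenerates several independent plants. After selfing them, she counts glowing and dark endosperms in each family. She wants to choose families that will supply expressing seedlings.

Compare endosperm and seedling expression in every event before choosing.

1. Why is a 3:1 endosperm ratio insufficient? Embryos can inherit an insert without expressing it, even when endosperm expression segregates perfectly.

2. What should she measure? She should germinate embryos from individually scored grains, including dark ones, and calculate each event's fraction of positive endosperms that yield positive seedlings. Final selection belongs on the seedlings.

3. Would extra sowing do instead? No. Losses average roughly a tenth, but some events lose all seedling expression, so she needs several independent events.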